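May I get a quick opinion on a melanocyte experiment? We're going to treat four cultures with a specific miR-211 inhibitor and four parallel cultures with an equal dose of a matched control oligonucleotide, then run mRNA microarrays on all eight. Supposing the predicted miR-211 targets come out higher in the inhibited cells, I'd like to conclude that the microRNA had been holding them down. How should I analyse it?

Calculate each expressed gene's log fold change, inhibitor over control, and then test whether the predicted targets shift upward compared with non-targets.

Raised targets cause trouble when different gene sets are compared within one profile. In mouse tissue arrays, they don't mark detectably scarcer microRNAs than unshifted targets do. Your matched control compares every gene with itself, so fixed differences between genes drop out, and the inhibitor is specific. If the targets go up, conclude as planned that miR-211 was repressing them as a group.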